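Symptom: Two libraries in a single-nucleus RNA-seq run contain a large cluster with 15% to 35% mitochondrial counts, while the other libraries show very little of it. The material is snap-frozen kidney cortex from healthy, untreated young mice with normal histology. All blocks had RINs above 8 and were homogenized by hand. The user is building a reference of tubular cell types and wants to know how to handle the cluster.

Cause: Mitochondrial transcripts enter nuclear libraries when cytoplasm clings to incompletely stripped nuclei or when debris is captured alongside them. Kidney tubules are packed with mitochondria, so small differences in homogenization or washing can produce considerable carryover. A high RIN does not show that the nuclei were clean.

Assessment: In necrotic tumors, similar profiles can reflect death within the tissue and hold many of the malignant cells. Those specimens warrant a ceiling near 50% and confirmation on sections. These kidneys came from healthy animals and were histologically normal, so that explanation does not apply. Treat the cluster as a preparation artifact.

Remedy: Correct ambient RNA, remove doublets and apply the usual count floors. Calculate 100 × mitochondrial UMIs / total UMIs and remove profiles above about 5%. Recluster, and confirm that the expected tubular segments are represented in every animal. If either affected library has too few nuclei left, repeat its isolation, checking lysis under the microscope and adding a wash before loading.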